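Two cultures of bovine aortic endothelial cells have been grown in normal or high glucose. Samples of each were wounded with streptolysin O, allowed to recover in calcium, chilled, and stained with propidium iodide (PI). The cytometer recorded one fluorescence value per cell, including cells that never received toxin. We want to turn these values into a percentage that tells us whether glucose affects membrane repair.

Model a cell's fluorescence as F = B + U, where B is baseline and U is uptake through remaining leaks. Full resealing gives U near zero, gross failure gives large U, and partial resealing gives something between. A valley threshold detects only large U, so it counts shifted dim cells as repaired.

Detecting small U requires a threshold at the upper edge of B. Use the no-toxin peak's 99th percentile, omitting dead cells, checking each culture's baseline, and keeping it constant across doses.

Let P₀ percent exceed this threshold without toxin. If a fraction f of the remainder stays detectably leaky after wounding, the total becomes P = P₀ + f(100 − P₀). The percentage incompletely resealed is therefore 100 × (P − P₀)/(100 − P₀).

Given few wounds and enough time, even slow repair drives f toward zero. Hence compare cultures after one to two minutes across roughly 50–300 ng/ml, confirming equal wounding without calcium.

Residual pores are inferred, and laboratories disagree in their findings. Test the model by overlaying histograms and imaging attached cells.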